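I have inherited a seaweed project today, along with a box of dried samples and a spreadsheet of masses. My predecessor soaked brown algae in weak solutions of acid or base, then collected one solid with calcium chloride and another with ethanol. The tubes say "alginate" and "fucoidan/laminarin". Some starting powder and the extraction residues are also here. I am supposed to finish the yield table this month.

What do those labels actually tell me? They only record which reagent made something settle. With extractants this mild, much of the alginate probably never left the cell walls. My "alginate" might be richer in fucose than in mannuronic acid, and copying its weight could put me out severalfold, perhaps tenfold. That range rests on little evidence, so I cannot simply divide by it. The other tube could also contain alginate that calcium missed.

I therefore need sugar compositions first. I will hydrolyse both washed precipitates, the powder and the residues, carrying a known alginate through to estimate losses. Anion-exchange chromatography will give me both uronic acids, fucose and glucose, and I will measure ash separately.

For each precipitate, I will sum the recovery-corrected mannuronic and guluronic acid fractions, multiply by 0.907 and its dry mass, and divide by the dry seaweed mass. As a check, the two precipitates cannot contain more grams of any sugar than the powder held minus what remains in the residue. Then I can relabel the tubes.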